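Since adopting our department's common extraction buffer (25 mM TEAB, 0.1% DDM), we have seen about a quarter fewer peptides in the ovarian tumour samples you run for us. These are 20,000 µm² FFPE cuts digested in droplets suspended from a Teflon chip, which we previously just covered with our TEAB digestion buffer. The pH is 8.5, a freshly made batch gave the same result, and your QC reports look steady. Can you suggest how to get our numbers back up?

I'd go back to your previous TEAB buffer for the chip. The likeliest culprit is the DDM, which lowers surface tension, so hanging droplets can spread, dry faster and leave tissue poorly covered. Teflon binds relatively little protein, so the detergent may offer little in return. Even 0.02% can cost identifications in this format, so I'd leave it out altogether. The effect varies between labs, so confirm it on your tissue as below.

If your old buffer was a different strength, that change is the next suspect, although 25 mM TEAB usually suits these droplets better than 50 to 100 mM. Less likely, DDM is interfering with the LC-MS, which a clean QC standard could miss. Losses concentrated late in the gradient would suggest that, and dropping DDM is again the fix.

For a quick check, take blank droplets of both buffers through your usual heating, then compare their shape, remaining volume and pH. DDM can cost peptides even when droplets look normal, so confirm on adjacent cuts from one block, five per condition, using the old buffer, the old buffer plus 0.1% DDM, and the department's mix. If both DDM groups fall, it's the detergent. If only the department's mix falls, it's the buffer. Search without match between runs, which can hide the difference.

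Should the old buffer also disappoint, check the trypsin lot and block age. If the common buffer is compulsory, use it in capped low-bind tubes.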